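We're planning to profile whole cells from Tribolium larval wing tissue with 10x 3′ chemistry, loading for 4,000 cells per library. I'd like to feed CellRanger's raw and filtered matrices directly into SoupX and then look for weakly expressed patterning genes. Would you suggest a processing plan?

Passing the filtered matrix straight on means accepting every CellRanger call. In some whole-cell libraries, excess low-UMI calls inflate SoupX's estimate and cost real counts, so find out whether your beetle libraries behave that way.

For each, estimate contamination from the defaults and from the highest-ranked 4,000, 4,500 and 5,000 barcodes. If it sinks to a stable value and the discarded barcodes lack distinguishing markers, try `--force-cells=4800` first. Increase that number if the low-UMI peak disappears, then remove the leftover peak with a threshold chosen from that library's histogram.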